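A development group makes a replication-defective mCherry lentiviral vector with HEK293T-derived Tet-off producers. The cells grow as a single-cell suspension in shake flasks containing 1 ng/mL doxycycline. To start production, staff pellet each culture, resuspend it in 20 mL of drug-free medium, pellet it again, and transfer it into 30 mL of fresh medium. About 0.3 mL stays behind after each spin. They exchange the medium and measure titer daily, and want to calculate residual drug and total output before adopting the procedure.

A hasty calculation would count only the final resuspension and overstate the dissolved doxycycline nearly seventyfold. Each exchange contributes its own dilution, so both must enter the result.

Begin with conservation of mass. A retained volume r at concentration C contains an amount C × r. Adding a fresh volume V spreads that amount through r + V, giving:

New concentration = C × r / (r + V).

The wash therefore leaves 1 × 0.3 / 20.3, or about 0.015 ng/mL. The final resuspension leaves 0.015 × 0.3 / 30.3, or about 0.00015 ng/mL. These estimates ignore drug held within cells.

Next, consider whether the wash carries a cost that this arithmetic misses. It can when 293T producers grow as a weakly attached layer that must last through a week of harvests. Rinsing such cultures tends to make total yield lower and less reproducible, probably by loosening the layer, so simply draining and refilling is the default for them. These producers, however, grow in suspension. They have no attachment to lose, and each spin recovers them. That objection does not apply, and the group can keep its usual wash.

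Staff should pellet gently, remove the supernatant, wash in the 20 mL, pellet again, and resuspend in 30 mL of warm, drug-free medium. At each daily exchange, they should record the supernatant volume, its infectious titer and the viable cell count, then return the cells to fresh medium.

Finally, derive the output. Titer is infectious units per milliliter, so one harvest contains titer × volume units. Each harvest removes a separate portion of product, so the amounts add:

Cumulative yield = Σ(titer × harvest volume).

Dividing by the 30 mL working volume gives yield per milliliter of culture. The mean and spread across replicate flasks then describe the procedure's productivity and repeatability.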